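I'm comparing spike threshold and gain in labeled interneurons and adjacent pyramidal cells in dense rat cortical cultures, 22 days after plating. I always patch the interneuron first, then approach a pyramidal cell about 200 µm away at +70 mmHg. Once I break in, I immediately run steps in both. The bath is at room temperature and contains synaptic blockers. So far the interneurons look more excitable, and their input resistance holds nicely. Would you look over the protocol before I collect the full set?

The biggest improvement is to leave 10 minutes, and never less than 5, between your final seal and the steps in either cell. Your approach mechanically evokes a spreading calcium plateau, which can raise a neighbor's evoked firing by about a quarter and takes minutes to wear off. That could distort your difference between cell types. Synaptic blockers do not stop the spread, and input resistance stays flat throughout.

Let the interneuron recover from its own seal, then take baseline steps. Bring in the second pipette with just enough pressure to stay clean, watching the interneuron's voltage. At 200 µm, a slow depolarization starting about four seconds after the pipette arrives and lasting tens of seconds marks a likely responder, even without spikes. Release pressure, seal and start a timer, resetting it after any retry. When it ends, record spontaneous activity and then your steps.

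The recovery time is not precisely established. In a few pilot pairs, repeat steps at 2, 5 and 10 minutes and see when responders, considered separately, regain their own baselines.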